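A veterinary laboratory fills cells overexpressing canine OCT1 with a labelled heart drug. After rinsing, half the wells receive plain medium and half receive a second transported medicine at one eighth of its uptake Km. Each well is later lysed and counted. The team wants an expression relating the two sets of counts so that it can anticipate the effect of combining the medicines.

First-order loss leaves C(0) × exp(−kt), so equal loading gives ln(treated/control) = (k_control − k_treated) × t. Outside occupancy, here one ninth, does not determine k_treated, and neither does uptake inhibition. The second medicine accumulates, up to influx × time/cell water volume, and may obstruct export from within. Lowering k by 0.35 per minute doubles relative retention at two minutes. That size is plausible, but unverified for this pair. Measure the ratio at 0, 0.5, 2, 5 and 10 minutes, and abandon constant rates if it jumps and then plateaus.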